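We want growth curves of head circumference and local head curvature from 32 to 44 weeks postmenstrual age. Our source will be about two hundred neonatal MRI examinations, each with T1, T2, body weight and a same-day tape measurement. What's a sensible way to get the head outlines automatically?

With paired scans, the hidden decision is whether both should define the contour. Feeding a fit a second, less legible version of an edge can add error instead of cancelling it. Scalp is less legible on neonatal T2, which probably explains why it can throw Betsurf off. Spurious bumps would then pass for variation in head shape.

Including T2 can roughly double Betsurf's average outer scalp error, and it is a handicap across your whole age span. Start instead with automatic T1 thresholding, which is comparable to T1-only Betsurf overall and much better in the worst places.

Exclude cropped or distorted heads, allowing for cropping to cost you perhaps half. Apply Otsu's threshold, fill in three planes, and extract the boundary. Check the largest errors of both T1 methods on a dozen tracings. Finally, compare circumferences with your tape values, looking for a correlation near 0.9 and for any systematic offset.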